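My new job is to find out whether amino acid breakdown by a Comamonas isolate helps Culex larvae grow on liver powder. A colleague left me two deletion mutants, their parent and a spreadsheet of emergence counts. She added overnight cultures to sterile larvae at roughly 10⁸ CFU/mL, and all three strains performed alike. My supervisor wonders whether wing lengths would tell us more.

An emergence count reflects both what bacteria make in the well and what they bring from the culture flask. With so many cells added, their cargo could cover for a missing pathway, and it would feed the mosquitoes whose wings I measured too. That explanation is inferred from fatty acid mutants in Aedes, so I must test it in Culex.

I will compare all three strains, washed and checked by plating, at about 10³ and 10⁸ CFU/mL, with equal food and uninoculated controls. If the parent struggles, I will raise the low dose just until it works. Across five replicates, I will follow individual sterile larvae daily for 14 days, or longer if Culex needs it. I will also plate water over time and fourth instars, to rule out poor growth or colonisation.

Then I will fit the binomial model adult ~ strain * dose + (1 | replicate), correcting the within-dose comparisons. A low-dose deficit with normal counts earns a complementation test. To call the pathway dispensable on liver powder, I need a low-dose interval excluding any meaningful loss.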